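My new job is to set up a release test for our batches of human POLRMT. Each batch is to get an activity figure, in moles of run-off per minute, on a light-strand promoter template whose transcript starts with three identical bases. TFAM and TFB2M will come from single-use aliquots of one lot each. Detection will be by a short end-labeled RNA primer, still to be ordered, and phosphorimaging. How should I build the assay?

Most people would worry first about variation in the accessory factors, but fresh aliquots from fixed lots take care of that.

The open choice is the primer, which is both my reporter and a substrate for the enzyme under test. Whenever one molecule does both jobs, its shortcomings get charged to the enzyme. Nor can I safely design it on paper, since two or three base pairs say little about what a polymerase will extend.

My instinct would be to avoid a pure repeat, either by ending a trimer on the different base at +4 or by falling back on a dinucleotide. Both are wrong at this promoter. The +2 to +4 trimer primes poorly, and the dinucleotide slips or gets converted into a dead end. Either should make good batches look less active than they are, and I might discard usable protein.

I'll order the trimer matching +1 to +3 and label its 5′ phosphate. It is the homopolymer I wanted to avoid, but it primes efficiently and specifically, an empirical fact with no established explanation. Starting from 100 nM template and 1 µM each of POLRMT and TFB2M, I'll titrate TFAM around 300 nM, confirm full-length product, and raise the trimer until yield levels off with primer still in excess. Every batch will then be tested at that trimer concentration, within the linear phase.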